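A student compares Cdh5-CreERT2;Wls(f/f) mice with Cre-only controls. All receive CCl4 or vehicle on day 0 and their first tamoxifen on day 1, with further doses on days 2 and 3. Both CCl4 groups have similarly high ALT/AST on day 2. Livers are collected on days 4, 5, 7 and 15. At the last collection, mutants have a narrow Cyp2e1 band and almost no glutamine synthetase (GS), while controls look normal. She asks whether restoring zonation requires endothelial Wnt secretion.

Compare recovery between the genotypes directly, and read the lasting difference as a failure to restore zonation.

Question 1: Does the narrow Cyp2e1 band suggest that the mutants escaped injury?

Answer: It does not. That concern arises when endothelial Wls is lost before CCl4, because such mice can show no detectable damage even with some Cyp2e1 remaining. Other preexisting zonation defects may reduce injury or leave it unchanged, which is why injury is measured in each genotype. Here tamoxifen began on day 1, so both groups met CCl4 before deletion was induced. Their matching enzyme rises confirm comparable damage. She needs no redesign or correction for susceptibility.

Question 2: How should she carry out the comparison?

Answer: She should first document lesions and perivenous F4/80-positive infiltrates in the day 4 sections, as routine support for the serum results. Next, she should measure the GS, Cyp2e1 and E-cadherin domains on days 5, 7 and 15, averaging several veins to obtain one value per mouse for each marker. She then compares genotypes at each time and sets each against its own vehicle group, since deletion also changes zonation without injury. Controls should be close to baseline by day 7. E-cadherin near the veins on day 5 is part of ordinary healing, whereas its presence there on day 15 indicates a defect.

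Question 3: What may she conclude?

Answer: She may conclude that endothelial Wnt secretion is needed to regain normal pericentral identity after this acute injury. Both groups were damaged to a similar degree, and only the controls recovered their pattern. Absent GS does not show that necrosis persists, which she must judge by histology. Her driver also leaves open whether the relevant Wnts come from sinusoids or central veins, and her conclusion does not automatically extend to chronic exposure or surgery.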